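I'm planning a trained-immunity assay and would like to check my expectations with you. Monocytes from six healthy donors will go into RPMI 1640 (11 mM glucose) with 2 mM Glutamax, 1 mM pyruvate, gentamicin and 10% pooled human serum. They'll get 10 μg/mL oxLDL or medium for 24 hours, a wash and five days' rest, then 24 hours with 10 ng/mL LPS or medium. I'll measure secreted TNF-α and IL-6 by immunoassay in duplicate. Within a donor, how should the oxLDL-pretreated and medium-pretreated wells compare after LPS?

Let's draw two rows for one donor, identical except for oxLDL on the first day. In the treated row, we expect oxLDL to shift metabolism towards greater glycolysis and leave activating chromatin marks at inflammatory genes. We wash, and over five days the acute response subsides while some of that altered state persists. When we add LPS, those cells should respond more strongly.

Now we can ask whether 11 mM glucose, about twice the fasting blood level, could be creating the effect. Training depends on glycolysis, and high glucose can amplify inflammatory responses. But both rows get the same medium, so glucose alone cannot produce the difference. For training to be peculiar to this medium, it would have to fail at around 5.5 mM. Glucose uptake and phosphorylation are already well supplied there, so a modest change in size is much more plausible than an on-off switch. The extra glucose also helps prevent depletion during the rest. We don't need to change the medium for this comparison.

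We should also consider the oxLDL preparation. Enough endotoxin could induce tolerance, and heavily oxidised material could kill cells, with either reducing secretion. However, 10 μg/mL for a day in 10% serum is a mild exposure, and nothing here suggests a bad preparation. An ordinary endotoxin check and a look at cell numbers on day six cover that.

So within a donor, we expect the oxLDL-pretreated wells to release more TNF-α and more IL-6 after LPS than the medium-pretreated wells. As a rough estimate, we might see 1.5- to 3-fold increases, with considerable variation and perhaps one or two weak responders among the six. Without LPS, both rows should sit near baseline. We can run it as planned and report each donor's paired ratio for each cytokine.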